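How can a rat with partly silenced memory circuits still alternate normally between the arms of a maze? Possibly it uses the look or feel of each arm, since rotating the maze between runs exposes a deficit. A test that scores only success can miss the loss of one means of succeeding.

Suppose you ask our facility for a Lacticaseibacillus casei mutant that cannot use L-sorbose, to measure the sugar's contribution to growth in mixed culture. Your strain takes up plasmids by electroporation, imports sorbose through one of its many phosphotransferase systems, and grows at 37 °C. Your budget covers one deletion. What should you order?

Your cells may have spare transporters, much as the rat has spare cues. Remove the dedicated one and they could keep feeding, leading you to undervalue sorbose. Rotation spoils the cues within a maze all at once, but no single transporter deletion closes every entrance, so we aim where the routes converge.

In E. coli, growth on sorbose can survive deletion of the transporter genes sorAM, probably through other phosphotransferase systems, but is abolished by deleting the reductase gene sorE. A bypass in your species is only a suspicion. Even so, order an in-frame deletion of its sorbose-1-phosphate reductase, provided the genome offers no likely substitute. Test washed cells for 72 hours with sorbose as the only sugar, beside parent and no-sugar controls. Separately, compare broth with and without sorbose, because an enzyme block can make the sugar inhibitory.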